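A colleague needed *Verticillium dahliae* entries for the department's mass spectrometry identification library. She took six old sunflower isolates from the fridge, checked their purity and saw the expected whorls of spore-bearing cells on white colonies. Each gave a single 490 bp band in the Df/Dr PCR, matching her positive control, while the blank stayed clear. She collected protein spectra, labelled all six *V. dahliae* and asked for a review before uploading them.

Bands like these appear whenever Df/Dr copies a stretch of ITS of the expected length, and the template need not be *V. dahliae*. *Gibellulopsis nigrescens* can serve, and so can *V. isaacii* or *V. longisporum* A1/D1. Whorls do not settle the matter, and her controls show only that the reaction worked with clean reagents. A wrong library name would pass to future samples that match it.

I would hold the upload until she has ITS1/ITS4 sequences for all six. She should align them with authenticated representatives of *G. nigrescens* and all ten *Verticillium* species, trim to the shared region, and infer a bootstrapped tree rooted on *Gibellulopsis*. An isolate earns its label by joining the *V. dahliae* references and testing negative with A1f/A1r while a *V. longisporum* control gives 310 bp. That extra PCR catches the hybrid lineage that ITS cannot distinguish.

Microsclerotia would argue against *G. nigrescens*, but old cultures can lose them, so white colonies decide nothing. Her names may well prove correct, but they remain presumptive until the reads are placed.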